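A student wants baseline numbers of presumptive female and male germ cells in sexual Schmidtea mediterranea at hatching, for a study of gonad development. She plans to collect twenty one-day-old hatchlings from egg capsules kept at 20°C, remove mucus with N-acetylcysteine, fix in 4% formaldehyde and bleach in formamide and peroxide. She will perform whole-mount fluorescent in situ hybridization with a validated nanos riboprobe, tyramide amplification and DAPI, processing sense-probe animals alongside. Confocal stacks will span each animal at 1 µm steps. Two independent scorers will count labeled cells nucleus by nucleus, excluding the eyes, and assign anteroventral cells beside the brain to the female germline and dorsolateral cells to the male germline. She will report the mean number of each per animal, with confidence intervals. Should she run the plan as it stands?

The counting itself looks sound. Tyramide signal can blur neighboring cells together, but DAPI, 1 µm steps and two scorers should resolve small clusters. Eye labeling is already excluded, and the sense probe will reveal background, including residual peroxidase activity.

All of these safeguards establish that the signal is real and reproducibly counted. Whether the cells carrying it belong to the germline is a separate matter, and testing it takes a second marker. Planarian germ cells share piwi-1 with neoblasts, so that transcript would be useless alone, but a nanos-positive germ cell ought to have it too.

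Nothing in her description warns that many cells would fail this test, and with a standard marker I might have expected nearly all to pass. It is simply an empirical fact about newly hatched animals, beyond the reach of deduction, that only around two fifths of the nanos cells beside the brain express piwi-1. The remainder are suspected to be somatic. Essentially all the dorsolateral cells pass, so the error would inflate the female baseline and distort its comparison with the male one. That fraction rests on limited evidence, and I would not use it as a correction factor when she can measure it directly.

She should not proceed with nanos alone. Have her stain the twenty one-day-olds for both transcripts and base each mean and confidence interval on double-positive cells. She should quench the first peroxidase before developing the second color, and score overlap around individual nuclei in single optical sections, since carryover or superimposed cells could create false double positives.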